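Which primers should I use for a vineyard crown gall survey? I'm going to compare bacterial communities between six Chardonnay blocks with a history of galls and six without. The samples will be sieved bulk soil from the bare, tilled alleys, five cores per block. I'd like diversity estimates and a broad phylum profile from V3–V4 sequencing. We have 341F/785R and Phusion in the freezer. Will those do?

Yes, those will do.

Primer choice becomes a problem in crown gall work when you extract the gall itself. The standard pair amplifies grapevine chloroplast and mitochondrial rRNA genes, and these take almost all the reads. For that material, you would choose a reverse primer with a 3′-terminal chloroplast mismatch, and guard against proofreading with Taq or a phosphorothioate bond between the last two bases. You would pilot it too, since labs get differing results and those safeguards are established on other templates.

Your samples are sieved soil from bare alleys. Bulk soil like that holds little plant DNA, so there is little chloroplast to suppress. Switching would also cost you something. The grapevine mismatch design is predicted to miss nearly all Cyanobacteria and to cover notably fewer Chloroflexi, Planctomycetes and Synergistetes. Several of those groups belong in any broad soil profile.

I'd run it the normal way:

1. Take every core to the same depth, clean the corer and sieve between samples, and freeze the soil promptly.

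2. Extract equal masses with a bead-beating soil kit that removes humic inhibitors. Spread both kinds of block across batches, and include extraction blanks.

3. Amplify with 341F/785R and Phusion, using one cycling program suited to that enzyme. Add a no-template control and a mock community.

4. Clean, index and pool the libraries evenly, then sequence with paired 300-base reads so the ends overlap.

5. Trim primers, denoise, merge, remove chimeras and classify against SILVA. Drop the few organelle reads as usual, taking care to retain true Cyanobacteria.

6. Compare diversity at matched depth and summarize the phyla. Treat the block as your replicate, since its five cores aren't independent.

Go ahead with the primers in your freezer.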